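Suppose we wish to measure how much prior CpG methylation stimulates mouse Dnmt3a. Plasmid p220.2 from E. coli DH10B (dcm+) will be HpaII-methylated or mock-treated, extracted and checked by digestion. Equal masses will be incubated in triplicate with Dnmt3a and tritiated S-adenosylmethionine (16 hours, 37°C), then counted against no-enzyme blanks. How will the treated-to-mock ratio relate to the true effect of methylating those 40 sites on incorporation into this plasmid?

Our counter sees tritiated methyl groups added to DNA during the incubation. The methyl groups already there are unlabelled, so they matter only by changing what Dnmt3a does. Carried-over HpaII methylase should add little, because extraction removes it, its sites are already filled in the treated DNA, and the no-enzyme blanks would reveal it.

We might worry that the host's methylation at CC(A/T)GG already stimulates Dnmt3a and hides any further effect. Those marks are identical in both arms, so to mask stimulation they would have to drive it nearly to its maximum. That would require a few dozen non-CpG marks to act as potent activators, and we have no good reason to expect that of Dnmt3a. They are also part of the plasmid whose response we are measuring.

Next, what would we see with no stimulation at all? We have filled 40 CpGs out of roughly several hundred, so the ratio would be about 1, or perhaps 0.9. That small loss of acceptor sites belongs to the true effect on incorporation, and we would correct for it only if we wanted activity per remaining site.

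Finally, could 16 hours let both arms run to completion? We would have to fill most of the available sites or use up most of the methyl donor. A microgram of plasmid offers very roughly 150 pmol of CpG cytosines, and Dnmt3a is a slow enzyme that loses activity during long incubations. Exhaustion is therefore unlikely at modest enzyme levels, and converting our counts to picomoles will check it.

We should expect the blank-subtracted ratio to be a fair estimate of the true net effect of methylating those 40 sites under these conditions. A ratio clearly above 1 means stimulation, while one near or slightly below 1 means little or none. We don't need a dcm-negative host to answer this question.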